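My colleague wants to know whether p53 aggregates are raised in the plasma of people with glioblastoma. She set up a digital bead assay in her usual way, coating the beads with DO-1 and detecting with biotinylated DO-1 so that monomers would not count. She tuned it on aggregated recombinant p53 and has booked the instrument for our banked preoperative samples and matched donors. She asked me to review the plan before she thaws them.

A run now could wrongly suggest that patients hardly differ from donors. Controls also read high with DO-1 on both sides, probably because normal p53 dimers and tetramers repeat its epitope. She should keep the beads and try biotinylated PAb240, which binds a site exposed by unfolding. Before committing the bank, she should compare both detectors on at least ten cases and ten identically collected controls, keeping whichever separates them and leaves controls near the blank, even if it is dimmer. Brightness on recombinant aggregates favours the wrong pair.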